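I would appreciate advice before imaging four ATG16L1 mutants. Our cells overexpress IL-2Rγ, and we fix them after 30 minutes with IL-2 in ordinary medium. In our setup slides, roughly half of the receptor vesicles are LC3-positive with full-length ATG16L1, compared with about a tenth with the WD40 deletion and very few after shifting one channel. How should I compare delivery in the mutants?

Keep your current regimen. Bafilomycin pretreatment is useful when ligand alone leaves overlap near background, as with IL-10RB, whose encounter with LC3 is probably brief. Your receptor already overlaps well above chance and your controls separate, so there is no hidden signal that you need to rescue. Stimulate the mutants alongside both controls, calculate the LC3-positive fraction of receptor vesicles in each cell, and report total vesicle counts separately. Average within each independent experiment, then express each mutant as (mutant − deletion)/(full-length − deletion).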